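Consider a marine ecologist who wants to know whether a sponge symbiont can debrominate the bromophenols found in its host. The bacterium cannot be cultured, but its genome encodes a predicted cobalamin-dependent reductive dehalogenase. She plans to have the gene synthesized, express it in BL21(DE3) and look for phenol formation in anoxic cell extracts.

Assigning function by expression requires a host that delivers working enzyme. A reductive dehalogenase needs cobalamin and two [4Fe-4S] clusters, and extracts of stock BL21(DE3) can show little activity even with the correct substrate. A blank from that strain alone would not answer her question.

Begin with the codon-optimized, His-tagged gene in pTrcHisA, in DH5α carrying the B12 uptake plasmid pRSFDuet-BtuCEDFB. Beginners may discard this helper on seeing its T7 promoters, but it can roughly double a dehalogenase's cobalt and iron in DH5α, which lacks T7 polymerase. Supply hydroxocobalamin, cysteine and ammonium ferric citrate, and induce under nitrogen at 15 °C.

Only for the chloroform dehalogenase TmrA is DH5α known to be the better host, so prepare four small cultures, covering each strain with and without helper. Measure phenol from equal cell masses after a short incubation and again overnight, with TmrA and chloroform as the positive control. Failure everywhere calls for attention to oxygen and the reductant. Activity in the control alone calls for examining solubility, cobalt loading and other bromophenols. Once debromination appears, continue with whichever culture gives the most.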